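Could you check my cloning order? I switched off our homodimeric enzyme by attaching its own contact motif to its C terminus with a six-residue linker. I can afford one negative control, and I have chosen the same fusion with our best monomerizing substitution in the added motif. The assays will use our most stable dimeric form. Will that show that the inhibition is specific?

Order a scrambled tail instead, with the same composition and linker but the contact residues out of register. Your substitution breaks dimers by damaging both partners. On a tail, it faces an intact site at high local concentration and may still inhibit completely, making a real block look artifactual. Your stable dimer is no safeguard, because it may also hold the tail more tightly. Compare unfused, native-tail and scrambled-tail enzymes at equal concentrations under your final conditions, since scrambles have had little testing. Claim specificity if only the native tail lowers activity.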